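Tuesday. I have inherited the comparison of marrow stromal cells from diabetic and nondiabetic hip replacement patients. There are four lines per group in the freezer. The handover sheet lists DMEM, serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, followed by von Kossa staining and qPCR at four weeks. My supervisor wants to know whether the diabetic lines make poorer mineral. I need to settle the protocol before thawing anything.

What stands out is β-glycerophosphate in a comparison between people. Alkaline phosphatase does most of the cleaving, so each line would set its own phosphate dose, rising with differentiation and dropping whenever I feed. Phosphate also shifts my marker genes. I could end up blaming diabetes for unequal exposure, and using less of the ester would only shrink the swings.

I will leave it out and do this instead.

1. I will combine 0.3 M dibasic and monobasic sodium phosphate, about four parts to one, to pH 7.4 and sterile-filter it.
2. I will dilute that 1:100 in low-glucose DMEM with 10% serum, for 3 mM extra and roughly 4 mM overall. I won't go to 10 mM, which favors precipitate and suppresses collagen synthesis.
3. I will include 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES, which are workable rather than optimized amounts.
4. I will induce at confluence on gelatin-coated plastic, making medium weekly and feeding twice a week for 28 days. For RNA, each line also gets induced wells with no phosphate supplement.
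5. I will wash and fix the mineral wells using Tris-buffered saline, since PBS would contaminate the measurement. Then I will scrape into 1 M HCl, leave it 48 hours at 37 °C, and centrifuge.
6. I will read calcium with o-cresolphthalein complexone and phosphate with malachite green, recording both amounts and the molar Ca/P.

A ratio much below 1.63 will make me suspect precipitation, whatever von Kossa, infrared or qPCR shows. Protein-bound ions contribute, so naming the phase will take X-ray diffraction.

The evidence is thin and other groups don't all agree. I can expect steadier dosing, but not necessarily better mineral than 3 mM of the ester would give. I will pilot two lines with our serum, checking spent-medium phosphate and the ratio.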